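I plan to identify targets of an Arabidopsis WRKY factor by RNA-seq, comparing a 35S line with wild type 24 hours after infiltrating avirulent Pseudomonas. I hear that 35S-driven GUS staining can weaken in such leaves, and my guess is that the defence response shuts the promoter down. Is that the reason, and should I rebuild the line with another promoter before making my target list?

Promoter shutdown is only a candidate, alongside faster protein breakdown and poor staining of injured cells. Findings also vary by lab, with other 35S transgenes holding or increasing their output, so don't rebuild yet.

Collect infected and mock leaves at 14 and 24 hours from three or more plants per genotype and treatment. Probe with an antibody recognising both native and transgenic WRKY, normalising to total protein. Without a surplus, real targets could look unresponsive.

Go ahead with sequencing if your infected line clearly contains more WRKY than infected wild type.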